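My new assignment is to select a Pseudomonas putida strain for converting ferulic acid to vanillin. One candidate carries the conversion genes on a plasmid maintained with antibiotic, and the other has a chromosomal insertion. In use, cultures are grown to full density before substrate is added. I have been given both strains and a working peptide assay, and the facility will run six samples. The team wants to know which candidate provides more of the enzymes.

I should use all six samples at entry into stationary phase, with three cultures per strain. That is when these cells begin their job. My habit would be to sample during exponential growth, but equal enzyme levels then would not promise equal levels when the substrate goes in. A plasmid's contribution can shrink even with antibiotic present, and such a shift could be what decides between the candidates.

First I need pilot curves of density, pH and product in our own vessels, so that I can catch each plateau before any decline. I will keep aeration and pH handling alike, and match antibiotic exposure if the integrant tolerates it. I will report each enzyme, and their sum, in nanograms per microgram of soluble protein.

One time point will not tell me whether a low value has faded or was low all along, and I will say so. I can still check a weak plasmid strain for loss or deletions.

The basis for this timing is narrow and comes from gas-fed clostridia. I will run the conversion with both strains too, and trust the vanillin titers if they point the other way.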